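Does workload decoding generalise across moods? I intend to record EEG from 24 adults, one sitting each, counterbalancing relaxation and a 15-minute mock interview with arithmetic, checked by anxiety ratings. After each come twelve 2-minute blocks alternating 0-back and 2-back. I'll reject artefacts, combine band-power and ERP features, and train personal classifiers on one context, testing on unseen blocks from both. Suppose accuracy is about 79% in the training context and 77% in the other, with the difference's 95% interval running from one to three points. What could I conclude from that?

I notice that the other context is always recorded further in time from the training data, so electrode drift or fatigue could lower accuracy without any effect of mood. Counterbalancing does not remove that separation. Drift could plausibly explain all of a two-point loss, but that matters only if I attribute the loss to stress. To undermine generalisation, it would have to conceal a large mood penalty by improving transfer, which is unlikely. Drift and mood together cost only about one to three points.

I also wonder whether the stress lasts through 24 minutes of blocks. If it vanished immediately, transfer would be trivial. Some fading is likely, so I would use the anxiety ratings to describe the contrast achieved, and compare early with late blocks. That limits the claim's reach without overturning it.

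Provided the ratings confirm different moods, I can conclude that personal workload classifiers generalise well between relaxation and the aftermath of this stressor within one sitting. They retain about 27 of their 29 points above chance, with a small but detectable loss. I cannot assign that loss specifically to stress, or extend the result to other days, new users or stronger emotions.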